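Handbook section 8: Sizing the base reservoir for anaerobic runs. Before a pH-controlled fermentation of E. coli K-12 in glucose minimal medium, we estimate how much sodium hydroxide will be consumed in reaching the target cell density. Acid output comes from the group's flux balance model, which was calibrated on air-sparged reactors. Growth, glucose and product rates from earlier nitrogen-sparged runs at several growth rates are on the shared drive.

1. Remove the aerobic ATP maintenance values first. Their total is a fitted residual of about 70 mmol/gDW/h in fast growth, whereas fermentation needs about 20 at nearly any growth rate. Keeping them inflates acid per gram of cells, and hence base demand.
2. For each nitrogen-sparged run, close oxygen uptake and fix measured growth and succinate secretion. Adjust total maintenance until minimum glucose uptake matches the record. This works because fermentative ATP yields are well established.
3. Fit those totals against growth rate with slope and intercept free, since the aerobic line has the wrong shape.
4. Use the intercept as the maintenance lower bound and the slope as the biomass reaction's growth-associated cost. Preserve building-block ATP, and change ATP, water, ADP, phosphate and protons together to keep the reaction balanced.
5. Verify against unfitted acetate, ethanol and formate rates, because not every lab finds this pattern.
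6. Multiply predicted acid equivalents per gram by the biomass to be grown, adding the protons released by ammonium assimilation. Divide by base molarity to obtain the volume.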